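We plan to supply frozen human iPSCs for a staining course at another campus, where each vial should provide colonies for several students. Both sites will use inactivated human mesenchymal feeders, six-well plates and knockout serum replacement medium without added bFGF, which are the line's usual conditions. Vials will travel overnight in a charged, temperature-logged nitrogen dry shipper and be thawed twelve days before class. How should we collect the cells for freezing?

Warming in transit is most people's first concern, and your logged dry shipper covers that.

What stands out to me is that one vial must furnish many separate growths. Whenever material is kept in large pieces for its protection, the number of pieces limits how many growths can start. Whether the protection repays that cost varies from one culture system to the next.

For you, each clump can give roughly one colony at best, however many cells it holds. Freeze clumps by convention, divide them among the students, and some may have almost nothing to stain. Isolated cells mostly die, but there are vastly more of them. That is probably part of why, on these feeders without added bFGF, an Accutase single-cell harvest gives more colonies after thawing than a collagenase clump harvest, even without ROCK inhibitor.

Wash each well with PBS and warm it at 37°C with 1 ml of Accutase, checking for easy dispersal at about nine minutes. Pipette gently, add 4 ml of medium, and strain out aggregates. Spin at 200 × g for five minutes, then freeze one well per vial by your normal DMSO method.

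The size of the advantage is uncertain, so rehearse with matched clump and single-cell vials, spreading each over as many as twelve wells. The day 12 counts should tell you how many students a vial can serve. On the packing sheet, tell the hosts to thaw onto fresh mesenchymal feeders and add no bFGF at any stage, since that well-meant boost would reduce their colonies.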